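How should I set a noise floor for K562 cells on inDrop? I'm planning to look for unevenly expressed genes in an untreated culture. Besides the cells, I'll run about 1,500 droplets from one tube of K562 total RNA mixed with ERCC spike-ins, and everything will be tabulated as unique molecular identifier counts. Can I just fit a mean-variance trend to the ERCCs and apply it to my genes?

Best answer: Let the K562 genes in that tube tell you first. Some droplet runs on RNA solution give ERCCs substantially more noise than endogenous genes, so an ERCC trend puts the floor too high. The genes in those runs are close to Poisson, meaning variance matches the mean, once you correct for each droplet's total. Not every lab gets this pattern, so test your setup.

The correction matters most, because uneven totals make even well-behaved genes look noisy. Call the endogenous total in droplet i N_i, and a given gene's or ERCC's count k_i. With n droplets, work out:

M = Σk_i/ΣN_i

V = ΣN_i(k_i/N_i − M)²/(n − 1)

Now graph V/M against average count μ, with ERCCs in another color, and compare points of similar abundance. A slight rise in genes above roughly 0.1% of all counts is unsurprising. If the genes climb well past 1, fit the extra-noise term φ in V/M = 1 + φμ using just them. Otherwise take V = M as your floor, keeping the ERCCs if they match it and dropping them if they sit above.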